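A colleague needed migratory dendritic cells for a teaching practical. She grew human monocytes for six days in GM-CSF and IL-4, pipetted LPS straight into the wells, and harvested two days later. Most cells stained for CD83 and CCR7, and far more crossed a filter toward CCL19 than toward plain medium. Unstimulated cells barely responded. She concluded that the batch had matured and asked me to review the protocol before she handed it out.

Her conclusion is sound, and the protocol can go out as written.

The step worth a second look is adding the stimulus directly to the differentiation medium. That causes trouble when TNF-α is the sole maturation signal, because the IL-4 still in the well holds down CCR7 and weakens chemotaxis. Such cultures need thorough washing, followed by fresh medium with GM-CSF and TNF-α as its only added cytokines.

She used LPS, however, and IL-4 has little or no effect on the CCR7 that LPS induces. Extra washes would cost time and cells with no expected gain for this exercise.

Her controls also support the ordinary reading. The unstimulated cells show that the response depends on maturation, the plain-medium wells account for spontaneous movement, and the receptor staining agrees with the migration.

The class should add LPS as she did, harvest at 48 hours, and stain for both markers. For each condition, they should subtract the count in the plain-medium well from that in the CCL19 well and divide by the number of cells loaded.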